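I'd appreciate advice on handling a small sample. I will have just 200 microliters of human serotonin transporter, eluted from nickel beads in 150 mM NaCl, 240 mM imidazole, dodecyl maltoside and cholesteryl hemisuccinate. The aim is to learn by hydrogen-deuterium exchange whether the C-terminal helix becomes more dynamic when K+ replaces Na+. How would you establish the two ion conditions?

With scarce material, the attractive route is to split the stock and let its other ingredients ride along on both sides. The catch is that an ingredient's effect can depend on the very condition you are varying. It then survives the comparison, however carefully you match its concentration.

Even a twentyfold overall dilution would leave you labeling in 12 mM imidazole, with 7.5 mM sodium in the potassium sample. The imidazole could hand you a convincing yes to your question, whatever potassium does alone.

That is because it increases exchange in this transporter's C-terminal helix and transmembrane helices 10 and 12 in K+, yet has no substantial effect in Na+. We don't know the mechanism or a concentration low enough to ignore, and a reassuring control in sodium would not clear it.

Put 100 microliters into each of two microdialysis devices. Dialyze one against Na+ buffer and the other against K+ buffer, with several changes, keeping pH, detergent and cholesteryl hemisuccinate the same. Spend a little of the recovered protein on a ligand-binding check. Then label each in its matching imidazole-free buffer, and accept a C-terminal increase if it exceeds your replicate error, ideally at consecutive time points.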